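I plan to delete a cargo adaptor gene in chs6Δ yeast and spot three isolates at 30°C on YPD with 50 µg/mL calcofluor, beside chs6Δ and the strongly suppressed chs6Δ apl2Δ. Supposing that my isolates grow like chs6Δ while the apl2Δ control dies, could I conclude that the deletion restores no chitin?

**Best answer:** No. Your positive control proves only that a big change is visible, and smaller ones can sit below an assay's threshold. Staining for the protein LRRK2 has this problem: human immune cells show up, while normal mouse cells, probably containing less, resemble knockouts.

Your isolates could likewise have intermediate chitin and look fully resistant on YPD. Going to 100 µg/mL won't settle it, since that can inhibit trafficking mutants whose chitin hasn't risen.

Stay at 50 µg/mL and switch to synthetic complete agar, buffered with 70 mM potassium phosphate at pH 7.0 so that the dye doesn't precipitate. Add dye-free plates and the weak suppressor chs6Δ apl6Δ. Once that separates from chs6Δ, score your isolates, and measure chitin in any positive or doubtful ones.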